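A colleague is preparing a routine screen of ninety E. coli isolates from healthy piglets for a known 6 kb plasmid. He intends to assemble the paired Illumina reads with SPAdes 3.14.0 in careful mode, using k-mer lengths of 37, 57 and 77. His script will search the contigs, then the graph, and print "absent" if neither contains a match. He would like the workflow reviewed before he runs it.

Send every isolate without a match back to its reads, and have the script print "unresolved" in the meantime. With these settings, roughly one plasmid in twenty-five across diverse E. coli is missing from both contigs and graph, and this can happen even when the reads are adequate to reconstruct it. The graph search looks like a second opinion, but the contigs are made from that same graph.

The added stage should strip adapters, quality-trim at Phred 20 and run plasmidSPAdes on the pairs with its defaults. Expect it to retrieve about half of the missing plasmids. Align each predicted plasmid bin to the reference in QUAST and require F1 of at least 0.95. F1 is the harmonic mean of aligned length divided by plasmid length and aligned length divided by bin length.

Keep the existing search and its positives, because plasmidSPAdes has misses of its own. For isolates still unresolved, map reads to the reference, scoring nearly complete coverage that includes plasmid-specific regions as likely present. Replace "absent" with "not detected in the reads", and print it only when those regions lack coverage despite good chromosomal depth.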